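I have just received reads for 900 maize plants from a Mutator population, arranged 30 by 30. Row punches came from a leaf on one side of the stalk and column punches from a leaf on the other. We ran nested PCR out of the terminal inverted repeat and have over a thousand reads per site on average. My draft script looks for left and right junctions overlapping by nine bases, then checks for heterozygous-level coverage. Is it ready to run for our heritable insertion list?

Remove both tests first. Each Mu junction has its own repeat variant and flank, so yields vary hundreds of times, far more than genotype explains. Even at your depth, something like a quarter of real sites could show just one end. However, an insertion that amplifies poorly in its row does so in its column too, so let your two leaves confirm each other.

1. Keep reads with the expected Mu bases after the primer and an alignment starting near the junction.
2. Move reverse-read starts eight bases left and total both ends. A second junction is optional support.
3. Normalize as count × mean pool total / this pool's total.
4. Choose a low detection floor from background in unrelated pools.
5. Call anything above it in exactly one row and one column, without demanding twofold agreement.

Label single-axis sites probably somatic and ubiquitous ones ancestral. Check that row and column counts correlate, and measure your own one-ended fraction, because protocols differ. Include faint and one-ended calls when you test progeny.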